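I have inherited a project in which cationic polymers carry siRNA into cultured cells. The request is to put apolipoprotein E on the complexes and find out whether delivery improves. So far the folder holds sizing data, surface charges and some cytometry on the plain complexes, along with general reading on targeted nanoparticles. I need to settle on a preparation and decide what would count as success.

My first instinct is to borrow the polysorbate 80 precoat, but that belongs to solid particles. Mine are held together by electrostatic attraction, and the surfactant can wipe out their uptake. Worse, I could see ordinary sizes, ordinary charges and extra bound ApoE, and conclude that everything had worked. Success has to mean more siRNA inside cells and better silencing.

So I will let the complexes assemble for half an hour in 10 mM HEPES at pH 7.2, then give them just the protein for an hour at room temperature. I will titrate around 12.5 µg/mL.

For cytometry I need free siRNA, plain complexes at matched volume, and trypan blue to mask material stuck outside. Should anyone want a surfactant, I will first test its effect on uptake without ApoE.

I also need to look up which polymers we have. PEI retains little ApoE and should improve only slightly, whereas a hydrophobic one might gain half again or more. Few polymers have been examined, so I will treat those expectations as provisional.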